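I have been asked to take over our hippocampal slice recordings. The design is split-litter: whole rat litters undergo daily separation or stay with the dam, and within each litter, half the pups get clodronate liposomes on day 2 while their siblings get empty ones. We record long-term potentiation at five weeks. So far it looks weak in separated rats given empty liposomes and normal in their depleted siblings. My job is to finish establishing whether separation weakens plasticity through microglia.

Sibling matching handles litter differences, but every pup was anesthetized and given liposomes. Even empty ones can alter newborn microglia, so clodronate might be preventing a weakness our injection helped create. That is unproven, and more of the same recordings cannot test it.

I will split litters four ways in both rearing conditions: uninjected, saline, empty liposomes and clodronate. For each treatment and sex, I will calculate separated minus unseparated potentiation, then put confidence intervals on the differences between those effects. Weakening confined to empty liposomes implicates the vehicle, and weakening shared only with saline implicates the procedure. Our claim needs comparable weakening in uninjected rats.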